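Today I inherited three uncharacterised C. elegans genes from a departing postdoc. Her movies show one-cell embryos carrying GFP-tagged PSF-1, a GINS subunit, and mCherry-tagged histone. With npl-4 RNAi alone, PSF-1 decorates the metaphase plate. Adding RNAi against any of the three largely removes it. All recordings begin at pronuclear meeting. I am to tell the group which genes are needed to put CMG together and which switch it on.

These movies can't sort them. An empty plate looks like failed assembly, but depleting the activator SLD-2 empties it too. How often that misleads is unknown, so each gene needs a direct test.

The informative minutes were over before she pressed record. Replication starts on chromosomes still compact from meiosis, and unwinding loosens them. Either defect will prolong that compact state, letting me see whether GINS has arrived.

I'll keep her strain and feed each RNAi singly, with no npl-4. My references will be untreated worms, dnsn-1 RNAi for no assembly, and the mcm-10 deletion for sluggish activation. I need to catch embryos finishing meiosis II and follow the pronucleus by the polar body until its chromatin disperses. For each, I'll log the time taken and chromosomal PSF-1 divided by nucleoplasmic PSF-1, drawing boundaries from those references.

Slow dispersal with bare chromosomes gets an assembly call, once I've verified licensing and nuclear PSF-1. Slow dispersal with PSF-1 stuck on the chromosomes gets a provisional activation call, pending CDC-45 being there too.

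For provisional activators, I'll pulse with EdU. An SLD-2-like block would leave roughly a quarter of normal early synthesis, though assembly failure lowers it as well. If the block is strong, TIM-1 shouldn't build up and RPA foci should be sparse, with rnr-1 RNAi as my positive control for foci. I'll also see whether removing CDC-45 or GINS abolishes the candidate's own binding, delaying activation if that binding is too fleeting to catch.

A normal movie won't clear a gene. I'd tag it endogenously with GFP, use GFP RNAi, confirm the loss, and move reporters to mCherry, watching for impaired CDC-45. I'd also look for a longer delay with CMG accumulating in the mcm-10 deletion, and for missegregation in AB.

I must tell the group that an assembly call leaves an additional activation role untested.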